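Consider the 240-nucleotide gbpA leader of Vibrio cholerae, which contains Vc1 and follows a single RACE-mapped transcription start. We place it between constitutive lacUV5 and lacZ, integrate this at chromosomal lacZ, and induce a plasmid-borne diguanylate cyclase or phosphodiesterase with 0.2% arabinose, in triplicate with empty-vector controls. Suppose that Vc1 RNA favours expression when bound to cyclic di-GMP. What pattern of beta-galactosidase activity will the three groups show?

The prediction depends on how each enzyme changes occupancy of the RNA. The diguanylate cyclase raises cyclic di-GMP and should increase the fraction of Vc1 bound, while the phosphodiesterase lowers it and should decrease that fraction. Because lacUV5 replaces the native promoter, regulation of gbpA transcription initiation is largely removed from the comparison. The single mapped start also supports treating the 240 nucleotides as one intact leader, with no evident internal promoter to bypass Vc1.

One possible complication is saturation. Cyclic di-GMP aptamers can bind very tightly, so basal ligand might already give nearly maximal expression. To erase the cyclase response, however, Vc1 would have to be almost fully occupied during the period in which it controls expression. Tight equilibrium binding does not establish that, since a nascent RNA often has little time to bind and can require much higher concentrations. Nothing given indicates saturation, so it is a possible limit on the size of the increase and no reason to change the predicted direction.

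A second consideration is that high cyclic di-GMP promotes matrix production and aggregation in V. cholerae, which can distort the optical density used to normalise activity. This would matter if clumping produced an error comparable to the reporter response. Such an error should be accompanied by visible aggregates or pellicle, and can be handled by dispersing the cells or normalising to protein. In well-mixed cultures it is unlikely to reorder the groups. Arabinose itself is shared by all three and does not explain a difference between them.

The expected pattern is therefore highest beta-galactosidase activity with the cyclase, intermediate activity with empty vector, and lowest activity with the phosphodiesterase. The two shifts need not be equal, because their sizes depend on where basal cyclic di-GMP lies on the response curve, and some activity will probably remain after depletion.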